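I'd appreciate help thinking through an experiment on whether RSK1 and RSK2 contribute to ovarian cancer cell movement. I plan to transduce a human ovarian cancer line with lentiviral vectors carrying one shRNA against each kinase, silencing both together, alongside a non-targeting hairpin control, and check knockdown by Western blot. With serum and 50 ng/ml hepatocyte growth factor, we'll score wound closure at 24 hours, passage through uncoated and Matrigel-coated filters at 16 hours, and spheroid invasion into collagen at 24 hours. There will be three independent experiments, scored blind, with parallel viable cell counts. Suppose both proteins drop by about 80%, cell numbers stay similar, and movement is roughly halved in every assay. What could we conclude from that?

Let's imagine that our conclusion later proves wrong despite good blots and matching cell counts, and trace back to where that could happen. The unseen step is what else the two hairpins silence. Each can repress other transcripts through its seed sequence, and the non-targeting hairpin has a different seed. The Western shows only that the intended targets fell. Agreement among our assays doesn't settle this, because they all use the same hairpins.

How likely is that to explain the result? Unintended silencing would have to account for nearly all of a 50% loss of movement without affecting cell number, while removing 80% of both kinases did almost nothing. Motility depends on many genes, so this is possible. But HGF signals through MET and ERK to activate RSK, which has established roles in adhesion and cytoskeletal control. We are testing a specific, mechanistically expected effect, so loss of RSK is the likelier explanation.

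We could also be fooled if fewer cells merely looked like slower cells, especially with serum present. Halving filter passage within 16 hours would require a substantial difference in growth or survival, though, and our parallel counts would show it. We can set that aside.

We would conclude that the results support a contribution of RSK1 and RSK2, taken together, to migration and invasion in this line under serum plus HGF, independent of cell number. We can't say whether one kinase or both matter, or whether the effect is specific to HGF. Since coated and uncoated filters show similar reductions, slower movement could explain the invasion result without a separate defect in matrix breakdown. Reproducing the effect with a second hairpin pair, or reversing it with hairpin-resistant RSK, would turn that likely attribution into a firm one.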